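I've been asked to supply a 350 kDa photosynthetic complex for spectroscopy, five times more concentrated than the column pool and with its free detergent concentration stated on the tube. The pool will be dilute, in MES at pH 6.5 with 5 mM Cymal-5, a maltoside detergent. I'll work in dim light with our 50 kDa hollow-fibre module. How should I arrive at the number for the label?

I could look up the micelle mass and see which side of 50 kDa it falls. But that would mean trusting a size rating to describe a loose molecular assembly, and those can cross or collect in ways that the rating doesn't anticipate.

My Cymal-5 could finish anywhere from 5 to 25 mM. If I write 5 and it accumulates, the spectroscopists might attribute a detergent effect to protein concentration. I have no figures for this detergent or module, so that remains a suspicion.

What I do know is that retention depends on the device and starting concentration, and can't be inferred from micelle mass. In spin units, dilute dodecyl maltoside passes 50 kDa polyethersulfone but builds up on 50 kDa cellulose and 30 kDa polyethersulfone. With the cause unknown, I can't borrow those numbers.

I'll concentrate the 5 mM buffer alone fivefold at the intended flow and pressure. Then I'll assay feed, retentate and filtrate by proton NMR against 1 mM DSS, checking that the amounts balance. The retentate value goes on the label as an estimate, beside the real sample's measured total, which includes bound detergent.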